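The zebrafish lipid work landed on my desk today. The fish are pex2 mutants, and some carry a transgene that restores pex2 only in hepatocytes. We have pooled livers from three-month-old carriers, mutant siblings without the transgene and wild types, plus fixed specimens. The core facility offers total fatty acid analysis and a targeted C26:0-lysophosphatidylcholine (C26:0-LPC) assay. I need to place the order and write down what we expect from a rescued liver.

I'll split each homogenate between both assays and record two predictions: total C26:0 should fall, while C26:0-LPC may not move at all. Hydrolysis counts C26:0 from all lipid classes together. The targeted assay sees a small pool governed by phospholipid remodeling, clearance and possibly delivery from tissues that remain mutant. Ordering only that assay could make a rescued liver look untreated. I'm borrowing this expectation from a single mouse model, and fish may differ, so I'll compare both readouts with histology from the fixed specimens before judging the transgene.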